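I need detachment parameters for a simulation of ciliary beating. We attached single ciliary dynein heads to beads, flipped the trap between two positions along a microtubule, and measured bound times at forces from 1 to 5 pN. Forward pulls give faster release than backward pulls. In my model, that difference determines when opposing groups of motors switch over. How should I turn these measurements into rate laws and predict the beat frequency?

The usual route is to fit inverse lifetime against plateau force, but this assumes that the bond forgets how the force arrived. Flipping a trap loads it at thousands of pN/s and can create a directional difference that slow loading does not reproduce. Your simulated beat could then rest on the trap protocol.

Before fitting, remeasure the same preparation with the trap stationary. Sweep the stage both ways at about 5–6 pN/s, for instance 90 nm/s at 0.06 pN/nm, and retain attachments that start unloaded. Estimate the true loading rate r(F) from the final 200 ms before each rupture, since compliance lowers it. For each direction, compute k(F) = r(F)p(F)/S(F), with p the probability density of rupture forces and S the surviving fraction. Overlay these curves on your existing rates with bootstrap bands.

Where they agree, keep your data. Where they differ, run the simulation with both sets and report the prediction as protocol dependent. This discrepancy is established for just one dynein fragment, with no known safe loading rate, so also test rise times resembling those in your simulated cilium.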